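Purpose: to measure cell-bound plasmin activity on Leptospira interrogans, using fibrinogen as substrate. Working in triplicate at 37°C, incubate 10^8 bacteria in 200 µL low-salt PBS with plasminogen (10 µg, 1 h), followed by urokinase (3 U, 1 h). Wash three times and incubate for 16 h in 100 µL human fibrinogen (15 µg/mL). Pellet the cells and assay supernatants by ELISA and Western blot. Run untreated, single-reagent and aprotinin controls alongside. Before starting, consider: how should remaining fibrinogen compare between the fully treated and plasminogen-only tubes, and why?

Leptospires bind plasminogen on their surface, but it remains a zymogen until an activator cleaves it. Urokinase converts it to plasmin, which stays with the cells through washing and then has 16 h to digest only 1.5 µg of fibrinogen. Cells given plasminogen alone carry the inactive precursor.

Could free plasmin carried through the washes account for the digestion? If each wash leaves roughly 5% of the liquid behind, three reduce it about 8,000-fold, so its contribution should be minor. Any loss through bacterial proteases or fibrinogen sticking to the pellet is shared by both tubes and will show in the untreated control. Aprotinin should largely prevent the additional loss due to plasmin.

The fully treated tubes should therefore contain clearly less fibrinogen, with a lower ELISA signal and weaker intact chains plus degradation fragments on the blot. The plasminogen-only tubes should stay close to the untreated control, because their plasminogen was never activated.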